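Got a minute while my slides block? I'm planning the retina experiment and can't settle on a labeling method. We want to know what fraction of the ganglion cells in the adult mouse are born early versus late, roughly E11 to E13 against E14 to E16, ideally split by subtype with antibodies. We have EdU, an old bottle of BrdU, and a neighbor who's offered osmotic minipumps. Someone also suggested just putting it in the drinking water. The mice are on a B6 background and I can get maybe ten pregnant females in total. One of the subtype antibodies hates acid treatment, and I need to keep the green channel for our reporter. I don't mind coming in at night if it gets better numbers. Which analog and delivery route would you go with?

I'd use EdU by repeated intraperitoneal injection, detected with a far-red azide. That leaves green free and avoids the acid that BrdU normally needs.

Plan for pup survival first, since intensive dosing can cost whole litters through stillbirth or abandonment. Limit each dam to one 24-hour window of four injections six hours apart, nights included, at about 10 mg/kg. Tolerance seems to vary with embryonic day, and this is only a starting point for B6 at these ages. If a mixed background is acceptable, use robust ICR dams and bring the reporter through the sire.

I'd label from E14.0 and score the early cells as EdU-negative. Dosing at E11 to E13 also labels progenitors that keep dividing, so their later-born daughters would inflate your early count. Six hours is shorter than S phase, so few dividing cells should escape. Later-born cells inherit the label, but dilution can make some look early. Start separate dams at E15.0 to gauge that tail, without adding the overlapping fractions together.

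Use two dams as a pilot, and check that your animal protocol covers the schedule. Collect one shortly after the last dose to confirm that nearly all Ki67-positive retinal progenitors are labeled. Let the other deliver and nurse, record losses, and compare pup growth and ganglion cell density with untreated mice. Then split the remaining eight between windows, treating litter as the replicate and following the first E15 litter before dosing more. Use short mating windows and confirm pregnancy by weight gain, and have a foster dam ready because B6 mothers often lose first litters.

Count within RBPMS-positive cells, since roughly half the neurons in the ganglion cell layer are displaced amacrines. Sample central and peripheral retina consistently, because the center is born first. Copper can quench GFP, so do the click reaction first and recover the reporter with anti-GFP if needed.

If losses are heavy, give fewer, more widely spaced injections and recheck coverage, or pilot fresh BrdU with DNase treatment in place of acid. Smaller doses alone may not help, since handling could contribute. A minipump is an option if labeling has gaps or the dams tolerate handling badly, though it means surgery during pregnancy and its own survival pilot. Drinking water is gentlest, but intake dips in daytime, and missed cells would look early-born.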